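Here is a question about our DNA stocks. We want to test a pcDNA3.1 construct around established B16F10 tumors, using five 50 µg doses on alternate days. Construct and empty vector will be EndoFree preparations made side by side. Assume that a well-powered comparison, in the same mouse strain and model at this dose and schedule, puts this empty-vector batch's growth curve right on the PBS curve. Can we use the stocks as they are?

Yes. Extra purification becomes necessary when empty vector slows tumors, which kit-only pcDNA3.1 can do in this model despite a negative endotoxin assay. You would then extract all the plasmids with Triton X-114.

In the case you describe, however, this very batch matches PBS on tumor growth, with adequate power and under your exact conditions. That answers the question directly, as an endotoxin reading or survival curve could not. Use both stocks without further extraction, keep PBS as a baseline, and compare the construct with the empty vector as usual.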